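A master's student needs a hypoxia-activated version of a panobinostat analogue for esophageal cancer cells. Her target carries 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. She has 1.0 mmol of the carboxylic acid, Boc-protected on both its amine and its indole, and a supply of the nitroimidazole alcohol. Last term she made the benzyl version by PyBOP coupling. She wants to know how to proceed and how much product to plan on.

**1. Can she simply adapt last term's procedure?**

No. It would require O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which, unlike the benzyl reagent, is unstable. How it decomposes, and how fast, is unsettled, so cooling is no assured remedy.

**2. What sequence should replace it?**

She should build the hydroxamic acid and alkylate afterward. Carbonyldiimidazole (1.5 mmol, dry THF, one hour) followed by hydroxylamine hydrochloride (2 mmol, 18 hours) provides the intermediate. A pilot portion then receives sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C. After 20 minutes she adds a matching amount of the chloride made from her alcohol and stirs for 18 hours at ambient temperature. The chloride is a potent alkylator, and the mixture must stay small and unheated to limit runaway risk. Trifluoroacetic acid with triisopropylsilane then removes both Boc groups.

**3. Will N-alkylation ruin her yield?**

It should not, because with the amine and indole blocked, the O-alkyl product forms in about 70–85%. She can provisionally plan on 0.2–0.3 mmol overall, although these yields are established for just one substrate. Carbon NMR and loss of the ferric chloride color will verify the attachment site.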